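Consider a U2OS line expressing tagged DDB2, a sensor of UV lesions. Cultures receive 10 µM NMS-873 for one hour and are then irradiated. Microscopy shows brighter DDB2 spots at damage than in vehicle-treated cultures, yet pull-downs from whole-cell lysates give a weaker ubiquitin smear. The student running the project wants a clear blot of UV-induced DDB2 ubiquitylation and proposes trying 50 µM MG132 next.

The best prospect for a clear blot is to leave out both drugs. An hour of either p97 or proteasome inhibition can largely prevent this modification. The likely explanation, still unconfirmed by direct measurement, is that existing conjugates hold the ubiquitin that the UV response needs. Bright spots report how much DDB2 is present, and that DDB2 may be poorly modified.

Expose drug-free cells to 30 J/m² UV-C and collect them 15 minutes later, adding neighboring time points to find the maximum. Use denaturing lysis with nuclease treatment, pull down DDB2, and probe for ubiquitin and DDB2. Calculate ubiquitin divided by DDB2 for each lane, and express this relative to the unirradiated vehicle lane.

Because not every laboratory sees suppression, test it with parallel pretreated dishes, each with its own unirradiated partner. Examine XPC ubiquitylation and, if possible, free ubiquitin, since losing both points to depletion. Giving the drug at or after irradiation is a plausible but untried alternative, worth adopting only if it yields more signal than vehicle.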